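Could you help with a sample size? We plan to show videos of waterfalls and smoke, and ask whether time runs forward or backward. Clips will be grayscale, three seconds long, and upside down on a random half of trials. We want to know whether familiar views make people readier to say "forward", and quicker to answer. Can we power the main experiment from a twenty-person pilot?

That depends on what the pilot's effect consists of. Your displays can look unnatural in two ways, and the more obvious one is the one observers must ignore. When it varies unpredictably, it may seep into their answers, and readjusting to it may take time.

Water rushing up the screen invites "backward" even when the picture has only been flipped. You could get extra "forward" answers for upright clips and slower answers for inverted ones, credit both to familiarity, and size the whole experiment around an inflated effect.

With talking faces, mixing orientations can itself generate these criterion and speed differences, probably by response association and switching. Neither is evident with orientation blocked, although sensitivity still favors upright. The evidence is thin and doesn't cover scenery, where gravity might produce a bias under either schedule.

So pilot with separate upright and inverted blocks, ten people in each order, flipping only at a break. Use the same clips in both, half forward and half backward in random order. Estimate the variability of the criterion and log reaction-time differences from that version, and power for the smallest effects you care about. To learn whether mixing matters for scenery, add a randomly assigned mixed group with equal trials, and test the design-by-orientation interaction.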